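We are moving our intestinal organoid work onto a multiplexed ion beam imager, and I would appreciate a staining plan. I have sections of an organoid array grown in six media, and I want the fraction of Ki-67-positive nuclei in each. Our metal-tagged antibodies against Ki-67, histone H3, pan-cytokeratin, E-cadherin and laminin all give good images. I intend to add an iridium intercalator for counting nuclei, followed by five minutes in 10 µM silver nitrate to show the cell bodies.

The most useful change is to take silver nitrate out of the protocol. Following an iridium intercalator, even the mild treatment you propose can deposit flakes containing both elements. They form during staining, so an ion beam instrument offers no protection. Flakes counted as Ki-67-negative nuclei would lower your positive fraction, and ignoring silver during analysis would not remove them from the iridium image.

1. Incubate with your antibodies, then give the array two washes in Tris-buffered saline (TBS).
2. Cover it with intercalator for ten minutes, and follow with a single five-minute TBS wash.
3. Desalt with a short dip in doubly distilled water. Leave it overnight at room temperature, then complete any further drying your instrument requires.
4. Acquire the images and confirm that pan-cytokeratin, E-cadherin and laminin between them cover the organoids. Set aside any that stain poorly.
5. Transform each retained channel as (I − P0.5)/(P99.5 − P0.5), where I is pixel intensity and the P values are that channel's percentiles. Limit the results to the range from zero to one and average them. This gives you the outline you wanted from silver.
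6. Segment with that average and a nuclear channel.
7. View iridium over H3, look for flakes, and compute the Pearson correlation between their mean intensities per cell. They should agree. Examine any mismatch in the images before scoring Ki-67 for each medium.

This incompatibility rests on practical observation, and its extent and chemistry remain uncertain. Chloride from TBS might play a part, but washing it away has not been shown to solve the problem, nor has using less silver. Should silver prove indispensable, use three spare sections for iridium only, silver only and the pair. Wash with water ahead of silver and begin around 10 µM. Adopt the pair only if it is free of flakes and its nuclei look like those in the iridium-only section.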